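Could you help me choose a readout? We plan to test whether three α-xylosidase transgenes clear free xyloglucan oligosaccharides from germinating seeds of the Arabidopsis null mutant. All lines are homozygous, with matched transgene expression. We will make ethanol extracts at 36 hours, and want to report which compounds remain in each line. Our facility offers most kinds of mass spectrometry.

Insertion-site effects would be most people's concern, but your matched expression answers that. The harder part is naming close relatives by mass, since species that coincide get recorded as the expected one. Antibody Fab purity is overestimated this way when inactive heavy-chain dimers share its gel position.

In routine MALDI, your heptasaccharide's potassium adduct and its oxidized form's sodium adduct both fall at m/z 1101. Assuming potassium would exaggerate the unmodified sugar remaining and omit another compound.

The mutant's free oligosaccharides can be heavily oxidized during germination, so choose high-resolution negative-mode LC-MS/MS. Search every line for 1061.341 and for 1077.336, one oxygen heavier, since the first alone could suggest clearance falsely. Confirm the second by its 136 Da cross-ring loss, which replaces the usual 120, and compare each form separately with the untransformed mutant.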